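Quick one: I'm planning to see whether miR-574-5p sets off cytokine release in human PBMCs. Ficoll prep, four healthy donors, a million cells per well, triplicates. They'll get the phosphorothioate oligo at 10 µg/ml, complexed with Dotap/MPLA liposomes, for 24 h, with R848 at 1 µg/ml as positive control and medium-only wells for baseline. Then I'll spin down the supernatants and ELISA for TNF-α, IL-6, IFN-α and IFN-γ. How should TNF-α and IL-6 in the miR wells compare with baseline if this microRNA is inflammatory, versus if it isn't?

The MPLA in your liposomes is the difficulty. Monophosphoryl lipid A is a TLR4 agonist, and the monocytes in PBMCs respond to it by making TNF-α and IL-6. It is weaker than LPS, but at the amounts normally put into adjuvant liposomes you should expect a clear response by 24 hours. Your miR wells get it and your medium-only wells don't, so that comparison mixes the effect of the RNA with that of an immune stimulant. R848 confirms that the cells can respond through TLR7/8, but it can't tell you which ingredient acted in the miR wells.

I would deliver the oligo in DOTAP without MPLA and add two controls: DOTAP alone, and DOTAP carrying a length-matched phosphorothioate control RNA at 10 µg/ml. Choose a uridine-poor or U-to-A substituted control, because miR-574-5p is GU-rich and a simple scramble could still stimulate TLR7/8. If you have to keep MPLA, put the same amount into both controls and titrate it down so that the cytokine response has room to rise. Compare conditions within each donor, treating the four donors as your replicates.

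An inflammatory miR should then give more TNF-α and IL-6 than the control RNA in the same carrier, whereas an inactive one should match it. IFN-α would be useful supporting evidence, since TLR7 stimulation of plasmacytoid dendritic cells induces it and MPLA induces little in PBMCs, but it won't tell you where the TNF-α and IL-6 came from.

With the wells you have planned, TNF-α and IL-6 should be well above baseline whether or not the microRNA is inflammatory. They might be higher still if it is, but without the carrier and RNA controls you would have no way to recognise that.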